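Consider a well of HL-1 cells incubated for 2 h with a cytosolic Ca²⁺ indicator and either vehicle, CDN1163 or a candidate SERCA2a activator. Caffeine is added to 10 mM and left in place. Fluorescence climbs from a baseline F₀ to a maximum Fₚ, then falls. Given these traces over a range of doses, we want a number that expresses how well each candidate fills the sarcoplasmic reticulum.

Cytosolic Ca²⁺ changes at the rate of release minus the rate of removal. When release is much faster, ΔF = Fₚ − F₀ tracks store content. Because caffeine keeps RyR2 open, anything SERCA recaptures escapes again, leaving net removal mainly to the Na⁺/Ca²⁺ exchanger, NCX.

Approximate the fall as ΔF × exp(−kt). Half-decay is then ln 2/k, and area is ΔF/k. Slowing removal tenfold therefore multiplies area tenfold without any extra stored calcium. It may also lift the peak, since less calcium leaves during the rise.

A reference must consequently leave k unchanged. CDN1163 can lengthen half-decay more than tenfold at high doses, although SERCA activation does not require this. NCX inhibition is an unproven explanation, and the size needs checking in your own setup.

The denominator should thus be vehicle: score = 100 × ΔF / mean same-plate vehicle ΔF. Test the removal assumption in every well by timing the fall from Fₚ to F₀ + ΔF/2. Compare scores only at doses where this time remains near vehicle, provisionally within twofold.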